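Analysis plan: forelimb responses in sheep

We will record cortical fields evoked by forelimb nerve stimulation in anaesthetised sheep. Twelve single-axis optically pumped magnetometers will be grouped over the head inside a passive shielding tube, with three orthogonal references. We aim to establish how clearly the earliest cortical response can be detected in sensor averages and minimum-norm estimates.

First-order homogeneous field correction, which subtracts the array's uniform field component, will be included provisionally and judged by signal-to-noise ratio (SNR). Amplitude would be a misleading criterion. For the human N20m, with similar clusters in small passive cylinders, correction roughly halves the sensor response yet generally improves sensor and source SNR, even after reference regression. That gain is not established in sheep, so we will test it.

After mains notching, 3–150 Hz filtering, bad-channel rejection and reference regression, each recording will be epoched with and without prior correction. Both versions will share channels, trials and inverse method.

SNR will equal |peak mean − baseline mean| / baseline standard deviation. We will start from the human settings of 300 trials, a 3 ms peak window and a −0.2 to −0.1 s baseline, centring the window on the sheep response. Each animal's maximum sensor and source-region SNR will be tabulated with its location.

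We will retain correction, despite smaller amplitudes, if SNR generally increases and peaks plausibly across animals. Mixed findings will be reported both ways. Otherwise, correction will be omitted.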